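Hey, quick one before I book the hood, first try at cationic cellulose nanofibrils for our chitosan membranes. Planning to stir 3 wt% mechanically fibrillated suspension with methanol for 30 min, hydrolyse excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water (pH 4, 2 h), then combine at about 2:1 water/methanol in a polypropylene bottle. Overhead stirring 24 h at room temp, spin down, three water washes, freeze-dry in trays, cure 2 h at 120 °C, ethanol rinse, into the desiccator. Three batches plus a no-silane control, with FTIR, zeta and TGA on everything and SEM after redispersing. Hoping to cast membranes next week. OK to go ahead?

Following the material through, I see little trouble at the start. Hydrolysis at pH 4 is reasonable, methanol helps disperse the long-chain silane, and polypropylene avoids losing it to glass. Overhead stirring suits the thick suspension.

But hydrolysis is only half the job, so what holds the silane on the fibrils when you wash them? Acid is customary because it slows condensation, leaving the bonds to form during drying and baking. Your mixture stays acidic throughout, and three water washes come before the oven. Anything still unattached could leave in the supernatants, and curing cannot fix what has gone.

I cannot work out from principles whether the charge and long tail would hold enough in place. In the little testing done so far, they turn out not to: pH 4 leaves almost no silane on washed fibrils, whereas about pH 8 gives a cationic product that withstands ethanol. Faster condensation is the likely reason, though the evidence does not distinguish grafting from deposited polysiloxane. The higher pH also produces some particles, and dried fibrils redisperse poorly, so your planned SEM remains useful.

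Book the hood, but run both the two-hour hydrolysis and the 24-hour reaction at pH 8, rechecking after mixing. Wash, dry and cure as planned, and cast only once the ethanol-rinsed fibrils show a positive zeta potential and alkyl bands near 2850 and 1467 cm⁻¹.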